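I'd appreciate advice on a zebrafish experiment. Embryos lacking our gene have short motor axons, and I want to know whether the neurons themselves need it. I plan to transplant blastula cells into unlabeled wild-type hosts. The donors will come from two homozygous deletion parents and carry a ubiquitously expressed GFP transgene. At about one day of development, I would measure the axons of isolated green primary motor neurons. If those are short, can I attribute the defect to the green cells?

Yes, a standard transplant analysis will answer that.

Attributing a defect to green cells is risky when a driver switches on both a reporter and a knockdown, because the knockdown can reach cells where the reporter is invisible. In the Drosophila germarium, for example, c587-Gal4 RNAi against piwi or Yb depletes cap cells that show no GFP. There you have to stain the target protein to learn which cells are affected.

In your design, the gene is missing because of an inherited deletion in the donor. The host cells have their own intact copies, and you are introducing nothing that silences them. The cells lacking the gene are the ones you transfer, and GFP records that origin. You don't need a separate map of protein loss.

I would run it this way.

1. Prepare mutant GFP donors and wild-type GFP donors at matching stages. The wild-type donors provide the usual control for transplantation itself.
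2. Transfer a small number of cells from each donor into wild-type hosts, aiming for the region that will form the spinal cord.
3. Raise both groups together and fix them at the same developmental stage.
4. Choose isolated green motor neurons of one identified type, at comparable trunk levels, whose axons run through host muscle. As usual, leave out segments with donor-derived muscle or other donor cells along the axon's path.
5. Code the images and measure each axon from its spinal cord exit to its tip.
6. Average the measurements within each host, and compare the two donor groups across several transplantation sessions.

If mutant neurons have short axons in wild-type surroundings while control donor neurons extend normally, conclude that the neurons need the gene themselves. If both extend normally, wild-type surroundings are enough to support the mutant axons, and you should turn to the neighboring tissues. Go ahead with the transplants, using GFP to identify the mutant cells.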